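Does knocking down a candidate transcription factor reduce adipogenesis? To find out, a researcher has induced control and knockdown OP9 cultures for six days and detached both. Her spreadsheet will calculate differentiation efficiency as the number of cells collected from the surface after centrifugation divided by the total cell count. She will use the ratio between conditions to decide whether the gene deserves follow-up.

Her score equals p × q, where p is the adipocyte proportion and q is the share of adipocytes that float. It measures differentiation only when q approaches one. Flotation varies between cultures for unknown reasons, and for day-six OP9, q may approach zero: expect all stages in the pellet, roughly 7–40 µm, many beyond 35 µm. Both conditions could therefore score nothing, whatever the gene does.

She should retain both fractions, identify adipocytes by diameter and droplet morphology, and calculate p = (upper adipocytes + pelleted adipocytes)/total cells. An unspun aliquot should confirm each value before she compares conditions.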